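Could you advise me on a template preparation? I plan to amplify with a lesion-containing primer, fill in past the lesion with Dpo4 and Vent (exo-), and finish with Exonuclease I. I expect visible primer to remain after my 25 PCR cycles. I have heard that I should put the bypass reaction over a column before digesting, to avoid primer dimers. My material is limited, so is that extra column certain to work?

It is a workable remedy and you should use it, though it is not a guarantee. When primers and dNTPs remain in that bypass mix, adding Exonuclease I directly at 37 °C can yield primer dimers, which the nuclease cannot digest because they are double-stranded. The support for this is working experience at the bench, with no controlled comparison behind it. The column removes both polymerases and their nucleotides, so it applies whichever enzyme is responsible. It will not cure dimers made earlier, which need that earlier step fixed or gel purification.

Purify your PCR, run bypass for 1 h at 55 °C, and load the reaction onto a silica column immediately. Bring the eluate into an exonuclease-compatible buffer with magnesium. Digest with 0.5 µl of heat-labile Exonuclease I per 100 µl for 4 min at 37 °C, hold on ice while the block heats, and inactivate for 1 min at 80 °C. Purify again and examine the product by native and denaturing PAGE.

You will probably lose some DNA, so scale up the PCR a little and keep the extra column.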